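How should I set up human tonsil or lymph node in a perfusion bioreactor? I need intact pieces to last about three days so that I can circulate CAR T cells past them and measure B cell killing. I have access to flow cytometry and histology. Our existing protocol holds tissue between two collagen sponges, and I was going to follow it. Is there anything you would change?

Replace the sponges with 0.5% agarose. Sponge-mounted lymphoid tissue sheds its lymphocytes into the medium and survives less well, so you lose the very population you want to study.

Reserve some fresh tissue as a baseline, then cast four 3 mm cubes in 300 µL of agarose at 40 °C. Seat the set gel between the adaptors and add 10 mL of medium. Push and pull 3 mL at 1 mL/min, with five-second pauses.

After a day, add CFSE-labeled CAR T cells straight to the medium. For a 1:1 ratio, multiply total tissue cells by your measured B cell fraction. You might expect the gel's pores to stop them, but some get in, by a route still unknown, and B cell depletion is measurable 48 hours later. Expect them to be a percent or two of cells at best. Compare live B cells with an untransduced control, and confirm entry by histology, because cytometry includes surface-bound cells.

The evidence comes from a single laboratory, so check the gain in retention and viability on your own samples.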